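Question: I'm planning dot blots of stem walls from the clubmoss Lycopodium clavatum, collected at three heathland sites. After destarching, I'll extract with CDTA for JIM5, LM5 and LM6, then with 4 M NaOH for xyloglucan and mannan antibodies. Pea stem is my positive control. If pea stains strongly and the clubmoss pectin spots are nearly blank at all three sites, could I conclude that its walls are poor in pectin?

Best answer: You would be making a claim about the whole wall from one extract, chosen because it suits other plants. In any sequential extraction, a blank can mean either that the target is missing or that it hasn't dissolved yet. A control from another organism can't distinguish these.

Your pea shows that the reagents work, but clubmoss pectin could pass into the NaOH tube, where you only look for hemicelluloses. All three sites would then agree on a false scarcity. That is only a suspicion for Lycopodium, but in its relatives the spikemosses, homogalacturonan, galactan and arabinan epitopes are released mainly by NaOH, for reasons unknown.

So pilot all your antibodies on both extracts. Don't leave JIM5 off the alkali blot on the grounds that NaOH strips methyl esters, because it still binds spikemoss homogalacturonan after 4 M NaOH. Its performance after alkali varies between labs, so run LM19, for unesterified homogalacturonan, beside it. Compare unsaturated spots from equal starting wall mass. If your clubmoss behaves like spikemoss, the NaOH spots should be much the stronger. Even if both are faint, measure sugars in the starting walls, both extracts and the final residue before you call pectin scarce.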